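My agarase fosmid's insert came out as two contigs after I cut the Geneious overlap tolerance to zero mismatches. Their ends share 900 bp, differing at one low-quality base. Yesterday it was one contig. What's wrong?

Most likely nothing is wrong with the clone. With zero mismatches allowed, that one low-quality base is enough to make Geneious reject the 900 bp overlap. Read ends often contain such miscalls, and yesterday's setting tolerated it.

1. Restore yesterday's setting, or allow 1 to 2% mismatches, and reassemble. You can also just assemble the two contigs together.
2. Inspect the reads or traces at the disputed position and accept the base with good-quality support, ideally on both strands. Calling the consensus by highest quality usually resolves it.
3. If coverage there is too poor to decide, mark it as ambiguous. One Sanger read from a primer 100 to 200 bases away will settle it, which is worth doing if it falls in the agarase gene.

Keep the single contig, and trim low-quality read ends before future assemblies so you can stay stringent without breaking good joins.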